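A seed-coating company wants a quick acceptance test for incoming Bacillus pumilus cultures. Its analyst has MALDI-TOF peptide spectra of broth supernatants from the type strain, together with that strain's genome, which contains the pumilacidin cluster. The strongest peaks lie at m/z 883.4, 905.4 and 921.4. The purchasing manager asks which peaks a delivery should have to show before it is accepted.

Most people would derive the required peaks from the type strain. But a peak needs genes, actual production and recovery in the sampled fraction. Type strains can carry the cluster without detectable product, so measure each supplied strain beside a confirmed producer. Pumilacidins stay mainly on cells, so seek their ladder, around m/z 1050–1150, in surface extracts. The supernatant peaks fit bacillibactin and its adducts, which are too widespread to identify a species. It follows that deliveries should be identified by protein fingerprinting, with pumilacidin required only of strains shown to make it.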